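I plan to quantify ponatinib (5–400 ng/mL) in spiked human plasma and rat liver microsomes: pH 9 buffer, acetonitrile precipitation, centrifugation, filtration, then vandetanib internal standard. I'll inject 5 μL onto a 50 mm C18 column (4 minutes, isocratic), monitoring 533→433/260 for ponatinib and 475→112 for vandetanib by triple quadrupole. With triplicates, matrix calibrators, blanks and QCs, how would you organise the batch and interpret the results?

The detector responds to ions with the selected precursor and fragment masses at a given retention time. A false ponatinib signal would need to match all three, which is unlikely for matrix components, especially with two fragments monitored. Vandetanib is 58 mass units lighter and should not contribute. Without ponatinib, an extract should show only the vandetanib peak. Carryover is the more credible false signal, since just 0.25% from a 400 ng/mL injection equals 20% of the lowest standard. A following blank tests this directly.

Signal could also be hidden by ion suppression or lost during precipitation and filtration, which the late-added vandetanib cannot track. These effects would need to differ between samples and calibrators to bias results. With the same matrix and workup, they should largely cancel.

The plan is sound, with each matrix run as its own block. Inject a system suitability standard, a double blank, an internal-standard-only blank, at least six ascending calibrators and a carryover blank. Follow with the triplicates, interspersed and bracketed with QCs at about 15, 150 and 300 ng/mL. Fit area ratios with 1/x or 1/x² weighting, using one ponatinib transition for quantification and the other for confirmation. Require at least three quarters of calibrators within 15% of nominal (20% at 5 ng/mL), and two thirds of QCs, including half at each level, within 15%. Blanks should stay below 20% of the lowest ponatinib response and 5% of the vandetanib response. Passing results represent total ponatinib concentration and should match the spikes within about 15%.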